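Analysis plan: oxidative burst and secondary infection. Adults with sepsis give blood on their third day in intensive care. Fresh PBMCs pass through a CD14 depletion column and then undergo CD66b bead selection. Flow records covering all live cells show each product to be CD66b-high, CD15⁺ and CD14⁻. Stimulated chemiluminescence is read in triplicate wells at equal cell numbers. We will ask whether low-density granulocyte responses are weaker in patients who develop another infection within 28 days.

The signal will be attributed to low-density granulocytes. That attribution is doubtful when CD66b beads are applied to whole septic PBMCs, where monocytic cells bearing CD14 and a little CD66b can be captured and counted toward purity. In this protocol, CD14⁺ cells are removed beforehand, and the product records confirm their absence. The standard analysis therefore applies, without further sorting or a monocyte covariate.

For each well, we will calculate the area under the luminescence curve over a fixed interval. We will average the triplicates and subtract the matching unstimulated value, giving one response per patient. Preparations that fail the prespecified viability limit will be excluded before outcomes are revealed.

Responses will be compared between infection groups by linear regression, adjusting for age, initial illness severity and assay batch. We will inspect residuals and report the adjusted difference with its 95% confidence interval. A sensitivity analysis will use infection or death as the outcome grouping, because early death prevents a later infection from being observed.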